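See the right mass, and you might declare a sulfamide pure. Yet joining its two amino ester halves with heat and base can scramble their handedness, probably by removing and replacing protons. The resulting isomers weigh the same.

Likewise, a fluorescent protein needn't carry dye where you intended. If a disulfide blocks the target cysteine, overnight labeling decorates amines instead. In both cases, a step does extra chemistry whose product passes inspection.

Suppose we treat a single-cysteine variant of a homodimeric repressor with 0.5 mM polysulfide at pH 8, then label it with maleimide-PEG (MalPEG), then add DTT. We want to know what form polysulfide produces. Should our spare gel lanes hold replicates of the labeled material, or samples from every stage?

We too identify a molecule after reacting it, and reagents can attack more than their intended target. MalPEG corresponds to the hot base or the dye, and the convincing product is a PEGylated monomer that loses its PEG with DTT. You would call that a persulfide. But with this repressor, even a wholly covalent dimer can give that band, probably because a sulfur bridge breaks during labeling. Replicates would repeat the error.

So sample every stage: unlabeled, after 1–5 mM MalPEG, and after MalPEG followed by excess DTT. Run them together on non-reducing SDS-PAGE without boiling. Reversible PEGylation supports sulfur incorporation, but take the crosslinked fraction from the unlabeled lane, dividing dimer intensity by dimer plus monomer.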